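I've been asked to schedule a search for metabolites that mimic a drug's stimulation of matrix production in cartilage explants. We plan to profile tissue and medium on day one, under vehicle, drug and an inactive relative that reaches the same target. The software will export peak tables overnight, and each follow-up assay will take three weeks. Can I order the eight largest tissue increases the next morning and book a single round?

That schedule assumes that what stays in the tissue tells me what the tissue makes. But a stock can shrink just because its contents are leaving faster. The same trap arises when counting bacteria inside macrophages: a strain that escapes alive dies in the antibiotic outside, and gets scored as efficiently cleared.

My escapee would be a secreted metabolite, depleted in cartilage and diluted below the software's threshold in the medium. I could spend three weeks on eight bystanders. Size is a poor guide anyway, as many drug responses have nothing to do with the phenotype.

In adipocytes, something that falls inside can still reproduce a drug's effect, possibly through export. I can only suspect it in cartilage, so I'll schedule an analysis step before ordering. I'll retain rises and falls, and give priority to changes seen with the drug but not its relative. Then I'll integrate every candidate in the raw medium traces, threshold off, moving up those that increase without dropping the undetectable ones. Only then will I order eight and book the dose-response round.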